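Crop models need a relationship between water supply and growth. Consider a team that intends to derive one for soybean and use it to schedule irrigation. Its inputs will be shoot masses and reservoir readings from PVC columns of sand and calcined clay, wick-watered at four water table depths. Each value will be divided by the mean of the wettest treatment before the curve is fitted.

The schedule will inherit any fault in those reference plants. Bare PVC can leave even well-watered soybean stunted and shallow-rooted, and taking ratios need not cancel the damage. Before collecting data, fit all pipes, including borders, with open-bottomed polyethylene liners. Also grow plants to maturity in the chosen clay, because good wicking does not exclude necrosis or early death. Evidence for liners is confined to one system and supplies no correction factor. Before fitting any data from bare pipes, compare shoot mass and rooting depth in replicated lined and unlined columns.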